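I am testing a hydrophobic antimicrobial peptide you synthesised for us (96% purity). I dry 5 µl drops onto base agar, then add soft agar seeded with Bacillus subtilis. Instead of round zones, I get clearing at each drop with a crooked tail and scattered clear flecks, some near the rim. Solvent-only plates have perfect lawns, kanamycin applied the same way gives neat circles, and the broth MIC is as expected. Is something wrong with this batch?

The batch is very probably fine, given the expected broth MIC. My best bet is that the peptide dries into a poorly soluble film, which lifts and breaks up when you pour. Material dragged by the agar leaves a tail, and loose flakes clear the lawn wherever they settle, even at the rim. Kanamycin dissolves and soaks into the base, so it leaves nothing to dislodge.

Reverse the order. Pour the seeded overlay, let it set and dry for about 15 minutes, then spot 2 to 5 µl on top and leave the plate level until it has absorbed. Use a twofold dilution series, since lower concentrations precipitate less, and repeat the solvent control because the solvent now touches the cells. Run one plate the old way alongside. If only that one has tails and flecks, pouring was responsible. Mark where you pour, as the tails should point roughly away from there.

The stock may also contain aggregates. If it looks cloudy or gives a pellet after a brief spin, remake it at a lower concentration, dissolving it fully in a little DMSO first.

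Expect small zones even when this works, because hydrophobic peptides diffuse poorly and can bind to agar. If they are too small to read, try wells in a thin layer of seeded low-EEO agarose, and rely on the broth MIC for potency.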